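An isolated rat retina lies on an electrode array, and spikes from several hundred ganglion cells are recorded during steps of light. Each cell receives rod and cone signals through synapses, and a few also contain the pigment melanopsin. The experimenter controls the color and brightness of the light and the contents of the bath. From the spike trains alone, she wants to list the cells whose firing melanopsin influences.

Accept cells passing either a cone-matched spectral comparison or subsequent synaptic blockade. Model firing as max(0, rods + cones + melanopsin − threshold). Blockade removes the first two terms, so weak melanopsin stays subthreshold, hiding perhaps two thirds of candidates. Before drugs, cone-matched, rod-saturating 10 s steps equalize those terms while melanopsin excitation varies. Because melanopsin is slow, require extra late firing without a matching onset increase. Strong cells probably saturate under both spectra, so the lists barely overlap. Evidence from mouse labs is mixed, so check your rat yield against melanopsin staining.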